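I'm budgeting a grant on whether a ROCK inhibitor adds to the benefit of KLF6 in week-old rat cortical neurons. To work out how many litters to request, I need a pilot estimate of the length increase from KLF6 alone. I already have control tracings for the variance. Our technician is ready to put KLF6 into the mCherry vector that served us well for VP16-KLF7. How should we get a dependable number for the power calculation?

Base the estimate on untagged KLF6. If your vector joins the insert to mCherry through 2A, it can hide most of KLF6's effect despite working for VP16-KLF7, inflating your litter request severalfold.

Keep KLF6's stop codon and co-transfect one part separate EGFP plasmid with four parts KLF6 or inert control plasmid, matching total DNA. Confirm raised KLF6 by staining, trace green neurons, and use the difference between culture means across at least three litters. Evidence for the loss is limited, so test both designs together if you still want the linked one.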